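What does a gel band actually count? When the protein LC3B is attached to lipid in a purified reaction, it migrates faster. A soluble intermediate can migrate equally fast, so the band overstates attachment until membranes are spun down separately. A band counts everything with that mobility, finished or otherwise.

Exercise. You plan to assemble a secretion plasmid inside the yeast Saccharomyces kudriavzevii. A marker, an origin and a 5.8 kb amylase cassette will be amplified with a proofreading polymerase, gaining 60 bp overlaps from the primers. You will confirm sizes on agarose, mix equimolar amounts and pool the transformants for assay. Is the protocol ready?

Solution. Only migration certifies these fragments, so unfinished molecules could be scored as product. A cassette lacking an overlap corresponds to the LC3B intermediate. Usable cassette would be overestimated, and plasmids closing without it would make the pool seem to secrete poorly. No spin will separate these forms, so probe their ends.

In baker's yeast, incomplete ends on long amplicons can probably limit assembly more than point mutations. Here that remains a suspicion to check. Re-amplify each purified, diluted fragment with 20-nucleotide primers matching its terminal bases, since tailed primers would regenerate lost overlaps. Include a no-template control and, if available, an assembled plasmid. Should a fragment fail while the plasmid amplifies, remake it with another polymerase, such as PrimeSTAR GXL, even at lower fidelity, and retest before transforming.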